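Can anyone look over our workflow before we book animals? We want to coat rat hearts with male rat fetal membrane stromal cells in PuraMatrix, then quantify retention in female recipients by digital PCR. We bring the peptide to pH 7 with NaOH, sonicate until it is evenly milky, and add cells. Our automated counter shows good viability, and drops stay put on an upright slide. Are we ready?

Remake it without the NaOH. Neutralizing beforehand creates compact aggregates and increases cell death. Your sonication hides that problem by restoring viability, but expect almost all of the milky material to leave the heart within an hour, however well it grips a slide. The peptide probably has to finish assembling on the tissue to hold together.

For each heart, sonicate untreated 2.5% stock to thin it, take 26 µL, and make it up to 40 µL with concentrated sucrose, reaching about 10% sucrose. Once the heart is exposed, gently combine this with a million cells in 40 µL Hanks' balanced salt solution and apply dropwise. You will have roughly 0.8% peptide at pH 4–5, an acidity your cells can withstand for an hour. Stay within 0.8–1.0%, since thinner gels hold poorly and 1.2% harms cells.

The evidence on neutralization is limited, so verify your preparation. Compare dead-cell staining with saline at 10 and 60 minutes, and look for labeled cells after an hour with the chest closed. PCR alone cannot show that retained cells are alive.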